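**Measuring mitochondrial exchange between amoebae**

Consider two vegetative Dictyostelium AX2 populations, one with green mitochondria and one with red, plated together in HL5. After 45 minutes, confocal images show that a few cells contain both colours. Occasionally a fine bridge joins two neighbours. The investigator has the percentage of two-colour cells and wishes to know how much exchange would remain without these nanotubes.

The customary approach is to disrupt F-actin with latrunculin and subtract the remaining exchange, but in Dictyostelium this multiplies the structures it is meant to remove. Expect about 25-fold more nanotubes in 10 µM latrunculin B. They can contain mitochondria and may be supported by microtubules. Tubes also develop in 5 µM latrunculin A.

The appropriate control is 50 µM cytochalasin D, which suppresses tubes even when latrunculin B is present. Because this rests on little evidence, each laboratory should confirm it.

Expose cells to vehicle, cytochalasin D, 10 µM latrunculin B, or both drugs for 20–60 minutes at 22 °C, holding DMSO constant. Image without washing or fixing, and calculate 100 × tubes / cells. Latrunculin alone establishes that these normally rare structures are visible, while the combination establishes suppression.

Once both cytochalasin conditions are essentially clear, subtract the two-colour percentage in cytochalasin alone from that in vehicle. This cytochalasin-sensitive exchange may include effects on engulfment and motility, so assigning it to nanotubes requires direct observation of passage.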